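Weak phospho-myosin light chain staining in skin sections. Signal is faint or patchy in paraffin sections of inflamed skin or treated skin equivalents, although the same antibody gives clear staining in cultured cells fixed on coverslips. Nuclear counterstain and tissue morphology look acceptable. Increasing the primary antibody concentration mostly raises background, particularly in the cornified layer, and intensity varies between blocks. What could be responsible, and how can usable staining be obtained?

The likeliest cause is loss of phosphorylation before or during fixation. Coverslips fix almost instantly, whereas phosphatases keep working inside tissue, giving patchy, block-dependent staining despite good morphology. Fix pieces 2 to 3 mm thick within minutes in cold 4% paraformaldehyde, standardising at overnight for skin and a few hours for equivalents. Lost phosphate cannot be recovered from existing blocks.

Next is epitope masking by crosslinking. Compare citrate at pH 6 with Tris-EDTA at pH 9, for 20 minutes at about 95°C, on freshly cut sections, since stored slides lose antigenicity. If specific signal remains faint, return to the lower primary concentration, incubate overnight at 4°C and use polymer or tyramide detection. The cornified layer binds antibodies nonspecifically and autofluoresces, so exclude it from measurements and use a far-red label for fluorescence.

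The weak signal may also be real. Psoriasis-like inflammation can lower and fragment epidermal phospho-myosin staining while raising it on coverslips, though other stimuli may differ. Optimise on healthy or untreated tissue processed identically. If that stains clearly while inflamed epidermis stays patchy, suspect biology.

To distinguish the technical causes, process a calyculin A-treated cell pellet into paraffin and stain it beside good and poor blocks, with total myosin light chain on adjacent sections. A negative pellet implicates retrieval or antibody suitability. A bright pellet with good total staining but weak phospho-signal even in control tissue suggests phosphate loss. A lambda phosphatase-treated section checks specificity, and dermal vascular smooth muscle provides a useful internal positive.

If paraffin still fails, use promptly fixed cryosections or an antibody validated for paraffin.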